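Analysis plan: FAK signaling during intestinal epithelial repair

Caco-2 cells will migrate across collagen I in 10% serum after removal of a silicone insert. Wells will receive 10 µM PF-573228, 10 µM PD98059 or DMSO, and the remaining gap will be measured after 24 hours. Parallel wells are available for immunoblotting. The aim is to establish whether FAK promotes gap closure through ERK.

The analysis will allow phospho-ERK to rise, fall or stay level. A linear pathway predicts a fall, and buffering by serum predicts little change. In migrating Caco-2 cells, however, PF-573228 can lift phospho-ERK above baseline within an hour and to roughly double at 24 hours, while FAK phosphorylation and closure decline. Findings elsewhere are mixed, including decreases and no change, and confluence or serum may matter. A pilot will therefore establish the direction in our cultures.

1. We will harvest at 1 and 24 hours, each with its own DMSO control. An early harvest alone would miss rebound, and a late harvest alone could hide initial suppression.
2. Every arm will be probed for FAK-pY397, total FAK, phospho-ERK and total ERK, because MEK inhibition can also activate FAK.
3. For each kinase and time, fold change will equal (phospho/total in treated cells) divided by (phospho/total in DMSO). Tests will be two-sided. Replicate numbers will follow pilot variability, with particular attention to late ERK measurements, which are likely to be noisiest.
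4. FAK inhibition will be judged by pY397. High phospho-ERK will not be grounds for excluding a run.
5. If a response reverses between harvests, we will add 4, 8 and 16 hours to find when suppression ends, and compare closure over the same intervals. Slower closure under PD98059 may reflect only early ERK blockade.
6. Any overshoot will prompt a dose series and either an unrelated inhibitor or knockdown. Persistence across these will support an on-target effect. Loss of negative feedback remains an untested explanation, and off-target activity is possible at 10 µM.

Blot wells will follow the same exposure schedule as migration wells, since pulsed and continuous treatment can give different responses. We will not infer ERK's direction from closure, which can slow whether phospho-ERK rises or falls.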